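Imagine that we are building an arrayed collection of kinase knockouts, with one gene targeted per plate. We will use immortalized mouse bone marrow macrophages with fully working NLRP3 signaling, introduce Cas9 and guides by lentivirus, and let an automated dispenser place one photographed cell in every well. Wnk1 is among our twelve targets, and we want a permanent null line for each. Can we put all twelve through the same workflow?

Wnk1 needs a different parent. However precisely you dispense these cells, cloning fails to recover Wnk1 nulls while their NLRP3 inflammasome is intact. Begin with cells missing NLRP3, ASC or caspase-1, and about a fifth of the clones are null. If your assay requires the inflammasome, you can instead delete floxed Wnk1 with Cre, skip cloning, and measure promptly. Our collection has to be permanent, so we will edit a deficient parent, screen 18 to 36 clones, and keep those confirmed by sequencing and immunoblot.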